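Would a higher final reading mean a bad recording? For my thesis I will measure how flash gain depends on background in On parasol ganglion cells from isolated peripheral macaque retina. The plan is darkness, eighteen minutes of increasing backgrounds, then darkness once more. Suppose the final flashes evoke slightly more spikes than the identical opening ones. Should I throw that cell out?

Don't discard it on that evidence. In these macaque cells, gain peaks near 0.01 R*/rod/s (photoisomerizations per rod per second) and is slightly lower in darkness. Background light reduces that difference, so a stable cell can finish higher than it began.

Monitor stability by revisiting about 0.05 R*/rod/s. Give 10 ms flashes once per second, well below saturation, subtract preflash firing, and divide by flash strength. Gain there settles in seconds, even though baseline firing takes minutes.

Since your curve includes darkness, run a control in fresh tissue. Choose two or three flash strengths and keep them fixed, because dark responses aren't proportional to strength. Measure in darkness, wait eighteen minutes without light, and remeasure. Follow with the reference, your backgrounds, the reference, and darkness.

Compare changes with trial-to-trial scatter. If nothing moves, your original check is adequate. If only dark gain moves, and only after light, try taking all dark data first, a sensible though unvalidated remedy. If the reference moves, or dark gain changes before exposure, wait, retest, and discard the cell if the change persists.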